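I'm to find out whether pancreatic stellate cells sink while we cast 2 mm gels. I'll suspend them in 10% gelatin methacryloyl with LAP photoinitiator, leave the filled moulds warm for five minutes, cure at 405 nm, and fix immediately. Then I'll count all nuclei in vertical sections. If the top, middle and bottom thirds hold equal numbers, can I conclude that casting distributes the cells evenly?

I'm running a reaction around live cells before measuring them, which can turn a response to handling into an apparent trait. LAP and violet light can kill these cells even at modest doses, probably through radicals. In a week-long culture I might mistake dying, round cells for resting ones, and I'd want to preload them with N-acetylcysteine.

For that damage to mislead me, though, my readout would have to depend on the cells' health. Mine depends on position. Any sinking happens while the mixture is liquid, and immediate fixation leaves no time for cells to disintegrate, divide or migrate. A doomed cell's nucleus counts just as well as a healthy one's.

Equal counts across replicate gels would therefore show even casting at this scale. I'll use cells straight from the flask.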